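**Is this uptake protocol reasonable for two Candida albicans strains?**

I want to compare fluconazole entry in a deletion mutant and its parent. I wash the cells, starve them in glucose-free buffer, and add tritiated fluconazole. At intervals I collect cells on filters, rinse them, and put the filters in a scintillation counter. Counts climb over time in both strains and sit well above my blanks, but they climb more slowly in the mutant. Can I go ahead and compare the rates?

Yes, you can. Starvation in buffer causes trouble when people try to see a coumarin-tagged azole under the microscope. Under those conditions even susceptible cells may show no fluorescence after washing, so darkness gets mistaken for drug exclusion. Such experiments call for loading in rich growth medium.

You are counting tritium. A radiotracer can detect amounts of drug that would give no visible image, and fluconazole uptake is measurable this way in starved cells. Your rising counts show that you have a usable signal. Withholding glucose also serves your purpose, because it suppresses the energy-dependent efflux that would complicate a measurement of entry.

Keep the buffer and do the standard analysis. Subtract the cell-free filter blank, normalize to cell number, and fit a slope to the early, linear part of each curve. Check that the strains are similarly viable after starvation, and use heat-killed cells to estimate nonspecific binding. Then compare slopes from independent cultures, and describe the result as fluconazole uptake in energy-depleted cells.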